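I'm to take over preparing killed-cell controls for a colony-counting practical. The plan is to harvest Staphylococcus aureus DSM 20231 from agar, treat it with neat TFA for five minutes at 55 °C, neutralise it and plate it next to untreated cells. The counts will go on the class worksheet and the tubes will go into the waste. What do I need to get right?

The plating matters most, because it is both my result and my confirmation that the cells are inactivated. I need a properly neutralised sample, a known plated volume and untreated cells that grow on the same agar.

I do remember a drawback with this strain. When it is grown on plates and prepared for proteomics, TFA yields only around a third of the peptide identifications that bead-beating does. But these tubes are discarded after plating, and the worksheet asks only for colonies. The treatment leaves none detectable, which is just what the control is for, so I have no reason to change it.

I'll wash cells equivalent to 2 mL at OD600 = 1 and add 50 µL of TFA in the fume hood. They get 5 minutes at 55 °C, then 450 µL of 2 M Tris base. I'll spread treated and untreated samples, incubate them together and record any empty plate as no detectable colonies in the volume plated.

I'll go ahead with the TFA procedure as it was handed to me.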